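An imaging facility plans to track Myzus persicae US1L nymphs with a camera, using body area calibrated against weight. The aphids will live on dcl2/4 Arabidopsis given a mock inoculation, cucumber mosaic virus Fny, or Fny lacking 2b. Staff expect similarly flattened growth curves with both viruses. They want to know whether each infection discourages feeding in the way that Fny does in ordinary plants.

A hasty report would label both infections deterrent, and would be wrong about the intact virus.

**1. Why can the photographs not settle the matter?**

Like a balance, the camera reports net growth. Both viruses reduce it in dcl2/4, but only the deletion virus reproduces the deterrence of infected Col-0. Aphids on mutants with intact virus feed at least as much as controls and do not recover on healthy plants, a pattern suggestive of toxicity. Sharper pictures of small aphids would not reveal how much they ate.

**2. How should the facility arrange the work?**

It should run all three inoculations in both Col-0 and dcl2/4 simultaneously, so that batch is not confused with genotype, and verify titers. For each treatment, it should image at least 24 one-day-old nymphs before and after five days of feeding, convert area to weight, and calculate (ln final weight − ln initial weight)/5.

Every group then goes onto healthy wild-type plants for further imaging. Recovery is judged against transferred mock aphids from the same plant genotype.

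Finally, about 15 adults per treatment should be wired for 12-hour electrical penetration graphs. Time spent ingesting phloem is compared with mocks across the whole recording and within each half, to catch late differences. This step is essential because recovery can occur without deterrence, as it does with plants expressing 2b alone.

**3. What earns an infection the description "normal deterrence"?**

The standard is intact virus in Col-0, where aphids grow slowly, ingest less and then recover. Staff should first compare recovery from intact virus between hosts. Unequal recovery disqualifies that infection in the mutant as a model, and equal recovery needs support from the traces. A deletion virus that meets the standard shows that 2b is not a required trigger in that host. The facility should reserve the description for treatments that match on all three measurements.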